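An Arabidopsis anther can barely color with phloroglucinol, I read today, and still show lignin's own fluorescence. The stain mostly sees one lignin residue, so a change in composition probably passes for a loss. I take from this that a selective readout can make a poor total.

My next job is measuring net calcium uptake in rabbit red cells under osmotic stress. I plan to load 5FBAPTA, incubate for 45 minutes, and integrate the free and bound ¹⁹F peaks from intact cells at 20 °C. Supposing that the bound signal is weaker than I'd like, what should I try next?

My 5.8 ppm peak is selective too: it reports one form of chelated calcium, as the stain reports one residue. I could mistake calcium in another form for calcium that never entered.

In human red cells, roughly a third of chelated calcium escapes detection at 20 °C, probably in a protein–chelator–calcium complex. Rabbit cells are also packed with hemoglobin, though that only justifies suspicion.

I'll wash in calcium-free saline, freeze and thaw, and record one lysate at both 20 and 37 °C. If the complex is there, warming should reveal a broad peak near 7.3 ppm, larger in ionophore-treated cells. In that case I'll run everything as warm lysates and count its measured area as calcium-bound.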